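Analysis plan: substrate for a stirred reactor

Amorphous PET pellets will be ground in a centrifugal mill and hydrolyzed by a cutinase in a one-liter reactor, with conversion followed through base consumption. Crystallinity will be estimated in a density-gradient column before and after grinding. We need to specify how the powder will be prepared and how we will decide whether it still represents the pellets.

Matching crystallinity is the customary test, but it misses mobile amorphous PET becoming rigid, as happens in wet-homogenized film and pellets milled without pre-freezing. We will pre-freeze pellets in liquid nitrogen, then compare powder and pellets by heat-capacity-calibrated differential scanning calorimetry on first heating. Using per-gram values, the glass-transition step over 0.405 J/(g·K) gives the mobile fraction, melting enthalpy minus absolute cold-crystallization enthalpy over 140 J/g, subtracting first, gives crystallinity, and the remainder is rigid. We will load the reactor regardless, reserving the word "unchanged" for agreement in all three.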